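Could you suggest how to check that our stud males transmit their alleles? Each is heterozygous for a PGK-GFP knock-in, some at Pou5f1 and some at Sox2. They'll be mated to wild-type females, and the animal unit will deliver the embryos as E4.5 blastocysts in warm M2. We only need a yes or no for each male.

You have one promoter in two differently timed genes, which can matter because an inserted marker may remain dim until its host is strongly transcribed. PGK reporters show up around the 8-cell stage at Pou5f1 and only in blastocysts at Sox2. Someone inspecting morulae could therefore wrongly fail a Sox2 male.

For that mistake to happen, though, the inspection has to come before the reporter's onset. Your embryos arrive at E4.5, when both reporters are on, and having switched on a day or more apart won't change a yes or no.

Just use ordinary fluorescence scoring. Look at each male's embryos on arrival, with your usual GFP settings and wild-type blastocysts for background. Expect about half to glow, and pass any male with clearly green offspring. The same session will serve both lines.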